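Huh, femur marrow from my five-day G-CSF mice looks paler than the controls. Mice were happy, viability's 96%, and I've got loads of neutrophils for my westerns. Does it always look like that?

Yes, that's normal after five days of G-CSF. The marrow fills with neutrophils and their precursors while red cell production there is suppressed, so the plug and pellet go from red to pale pink or cream. Much of the erythropoiesis moves to the spleen, which you'll probably find enlarged. With healthy mice, 96% viability and a good yield, carry on.

For the westerns, bear in mind that treated marrow contains a larger share of neutrophils, and more of them are immature. Compare equally purified cells from both groups, or a band difference may just reflect cell composition. Ly6G can be lower and density shifts after G-CSF, so check your sort or gradient with a quick cytospin. Load equal cell numbers and confirm with a total protein stain.

The thing most likely to spoil the blots is neutrophil proteases. Keep the cells cold, pretreat them with a serine protease inhibitor such as AEBSF at about 1 mM, then lyse straight into hot SDS sample buffer with inhibitors and boil for five to ten minutes. Freeze the surplus as boiled single-use aliquots, which hold up better than lysates in mild detergent.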